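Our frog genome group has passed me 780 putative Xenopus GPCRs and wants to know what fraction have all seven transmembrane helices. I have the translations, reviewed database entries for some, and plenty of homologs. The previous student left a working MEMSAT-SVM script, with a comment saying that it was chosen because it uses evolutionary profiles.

That script's answer could say more about the program than about frogs. Within a family, the same mistake repeats, and accuracy can fall tens of points below the general benchmark despite profiles and a well-known fold. Reports are inconsistent and concern older versions, and even rankings reverse, so I have to measure this here.

My main task is scoring several unlike predictors on well-characterized members of each big subfamily. Reviewed entries will tell me roughly what fraction to expect. Transit and signal peptides come off first, with signal-cleaved ends held non-cytosolic.

Next I'll import experimental topologies from homologs above 40% identity and 80% of query length, requiring every helix to align. These get a weight of about 20, while predictors get their per-protein accuracy as a fraction. Each label's weight divided by the total, residue by residue, will constrain a topology hidden Markov model.

Before reporting, I'll examine odd counts, divided votes and best paths with mean posterior probability under about 0.85, a cutoff I'll retune locally.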